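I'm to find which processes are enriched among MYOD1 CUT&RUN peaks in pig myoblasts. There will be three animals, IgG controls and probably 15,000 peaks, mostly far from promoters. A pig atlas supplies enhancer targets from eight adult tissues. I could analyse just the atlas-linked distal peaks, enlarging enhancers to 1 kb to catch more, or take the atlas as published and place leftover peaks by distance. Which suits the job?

The first sounds more rigorous, but it lets someone else's partial survey set the limits of my data. Things go unlisted in such surveys for many reasons besides being false. Treating them all as irrelevant shrinks the evidence, and a broad trend can then sink below the threshold for detection.

Eight adult tissues are unlikely to reveal every enhancer used by a myoblast. I could lose many working MYOD1 sites and describe its role as narrower than it is. Enlarging the listed enhancers won't reach sites that lie nowhere near them.

For human peaks the answer is known: link maps convincingly surpass nearest-gene assignment only if unlinked distal peaks fall back to the nearest gene. It also turns out that 1 kb extension usually makes good maps worse and seldom makes them better. For pig, both are reasonable suspicions.

I'll provisionally take the second route, with published boundaries, a 5 kb promoter window, atlas targets where listed, and the nearest start site for everything else. Using whatever pig factor datasets I can find, I'll compare both routes and plain proximity on identical peaks, scoring recovery of each factor's GO annotations. Unless that contradicts the human pattern, every unlinked peak stays in.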